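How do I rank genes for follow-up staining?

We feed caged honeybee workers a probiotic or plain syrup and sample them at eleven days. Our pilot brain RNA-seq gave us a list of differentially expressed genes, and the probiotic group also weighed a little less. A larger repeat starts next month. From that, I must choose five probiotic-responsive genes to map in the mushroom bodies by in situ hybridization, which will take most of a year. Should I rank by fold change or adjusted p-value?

Either ranking could hand you five maturation markers. Even in dark cages, same-age workers become nurse-like or forager-like by day 8, in proportions that vary by cage. State can mark about ten times more brain genes than microbiota treatment, especially around the mushroom bodies and central complex. Your lighter group may simply have contained more forager-like bees.

In the repeat, establish state before committing any brain to sequencing. Sample surplus bees randomly from replicate cages, and take reference nurses with pollen-filled guts and returning pollen foragers from the parent hives. Weigh each body and gut. As you remove brains, grade the hypopharyngeal glands blind, with 1 meaning degenerated and 5 fully developed. Freeze the gutted abdomens at −80°C without washing or grinding them.

Soak each abdomen in hexane for ten minutes, reduce the extract to about 100 µL, and analyze its cuticular hydrocarbons by GC–MS, spreading treatments evenly over runs. Remove failed extractions, non-hydrocarbons, compounds that never reach 0.1%, and those detected in fewer than half the samples of every treatment. Express peaks as fractions of total hydrocarbon area. Apply Ward clustering to Euclidean distances and label clusters from the references. Verify separation with a Bray–Curtis ordination, keep any intermediate class, and check that forager-like bees have lower mean weights and gland grades.

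Count states per cage and treatment, then fit a binomial mixed model of state on treatment to all sampled caged bees, with random effects for cage within colony. If the probiotic shifts state, sequence a random subset and report adjusted and unadjusted results, because maturation is part of its effect. Otherwise, follow a rule fixed beforehand, balancing states or using only the commoner one when the other is rare.

Finally, fit expression ~ treatment + state + batch with those random effects, and run a hypergeometric test for excess overlap between treatment and state genes. Shortlist genes whose treatment effect survives adjustment. The advantage of this is reasoned rather than demonstrated, so inspect each candidate within each state before ordering probes.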